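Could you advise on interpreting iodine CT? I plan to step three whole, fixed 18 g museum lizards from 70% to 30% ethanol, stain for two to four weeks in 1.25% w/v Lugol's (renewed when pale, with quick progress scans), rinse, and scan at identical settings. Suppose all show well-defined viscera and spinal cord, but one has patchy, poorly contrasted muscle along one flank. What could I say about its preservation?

The way you could go wrong is by blaming preservation for muscle that simply never received enough iodine. Lizard skin is a substantial barrier, particularly if it has osteoderms, and stain can reach the viscera through the mouth, cloaca or an old incision. A flank pressed against the jar could also lag behind. Identical scan settings would reveal none of this.

For that to explain your result, though, the local barrier would have to persist through weeks of staining with renewed solution. That is a reasonable exposure for an 18 g animal, and a well-defined spinal cord shows that iodine has reached tissue enclosed by muscle and bone. Incomplete penetration usually leaves a smooth gradient towards an unstained core, with a front that advances between progress scans. Irregular patches on one side, with good staining deeper in, fit it less well. Your progress scans should show whether the patches have stopped changing, and turning the specimens at each renewal will prevent contact shadows.

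The other possibility is that your processing caused the damage, since unbuffered Lugol's can acidify and shrink tissue, and rinsing draws iodine back out. These effects should be fairly symmetrical and shared by all three animals, so they are a poor explanation for one flank of one specimen.

You could reasonably report good preservation of the internal anatomy, with a localised region of probably degraded or poorly fixed flank muscle. Disrupted fascicles or gaps, compared with the opposite side, would strengthen that reading. If the patches are still filling in, stain for longer before scoring them. CT alone will not tell you whether the cause was decay before fixation, uneven fixative delivery, injury or drying in storage, so check the collection records and the overlying skin, and leave the cause open unless those or histology settle it.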